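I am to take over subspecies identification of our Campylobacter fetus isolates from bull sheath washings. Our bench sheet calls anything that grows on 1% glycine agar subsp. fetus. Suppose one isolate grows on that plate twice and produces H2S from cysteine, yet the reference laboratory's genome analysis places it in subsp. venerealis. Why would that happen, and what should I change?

First, I should have every bovine reproductive isolate confirmed genetically and mark our plate calls as presumptive. Subsp. venerealis, including biovar intermedius, can grow on 1% glycine, so our bench sheet can miss a notifiable infection. The evidence for that tolerance is thin, and its frequency is unknown.

Intermedius is the type most often mislabeled. Tolerance might explain that, but so might the medium, the inoculum or the way plates are read, and I can't tell which applies here. The H2S result is no contradiction, since intermedius and fetus are both nearly always positive.

I'll request ISCfe1, which indicates venerealis, and tcyB, which intermedius carries and classical venerealis lacks. Each has occasional exceptions, so genome phylogeny settles conflicts.

For times when we have only biochemistry, I'll check genotyped strains of both subspecies on our agar at 0, 1.0, 1.1, 1.2 and 1.5% glycine. Requiring growth above 1.1% for fetus is the first rule to try, though it isn't proven better. For this isolate, I would accept the genome result and report venerealis.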